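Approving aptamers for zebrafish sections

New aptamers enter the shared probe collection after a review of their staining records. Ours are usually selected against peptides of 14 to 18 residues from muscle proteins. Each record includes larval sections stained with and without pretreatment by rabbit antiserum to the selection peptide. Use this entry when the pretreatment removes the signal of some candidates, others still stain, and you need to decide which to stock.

Label the persistent candidates "unresolved" and keep them. An antiserum may recognise only one stretch of seven or eight residues, whereas aptamers can be selected against stretches that provoke no antibodies. Persistent staining could therefore reflect either a free site on the target or another molecule, and adding serum will not separate the two.

1. Bind antibodies from the blocking antiserum to protein A beads and wash. Use the same bleed, because its coverage is what you are testing.
2. Give half the beads 3 µM peptide and half buffer for one hour. Wash three times so that free peptide cannot divert the aptamer. Run pre-immune beads alongside to reveal nonspecific peptide sticking.
3. Incubate portions of both preparations with each candidate at 1 µM for one hour. Include a candidate that was blocked in sections, since it should find its site occupied.
4. Wash three times, release the DNA with 0.15 M NaOH, and add equimolar HCl so that the alkali does not inhibit PCR.
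5. Measure replicates by real-time PCR with a standard curve. Enrichment equals copies with peptide divided by copies without. There is no fixed cutoff. Look for clear enrichment while the blocked candidate stays near background, which indicates that antibody and aptamer fit on the peptide together.
6. Premix 250 nM aptamer with 12.5 µM recombinant target and leave both on the section during staining. This step is essential because beads cannot show what is stained in tissue. The signal should weaken. An aptamer to an unrelated protein should be unaffected, which rules out general DNA binding by the competitor.
7. Perform an aptamer pull-down from larval homogenate and probe it by antibody blot to confirm recognition of the fish's own protein.
8. Stock candidates that pass, noting "consistent with an epitope not covered by the antiserum". Record failures with working controls as likely off-target.

Experience with this procedure is limited, and passing neither maps a site nor excludes further targets. Stain knockout larvae whenever they are available.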